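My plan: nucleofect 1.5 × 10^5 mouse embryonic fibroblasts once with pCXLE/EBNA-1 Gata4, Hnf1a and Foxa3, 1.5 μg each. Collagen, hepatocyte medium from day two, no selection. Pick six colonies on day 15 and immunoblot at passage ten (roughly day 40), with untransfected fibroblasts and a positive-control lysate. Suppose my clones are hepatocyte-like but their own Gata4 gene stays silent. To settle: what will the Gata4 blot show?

Let's start with where a band could come from. With endogenous Gata4 silent, we need a surviving, active transgene.

Could the episome last forty days? The EBNA-1/oriP system was developed in human cells and relies on the host replicating the plasmid once per cycle. Mouse cells generally support that poorly, and we apply no selection. Growing a colony and passaging it ten times takes roughly twenty or more doublings, giving a millionfold dilution without replication. Even thousands of starting copies would disappear, as would the protein made early on.

Integration is the more serious possibility. It is rare per transfected cell, but picking converted colonies could enrich for it because prolonged expression helps conversion. To give us a band, though, the Gata4 cassette must integrate intact and remain active. The phenotype doesn't require that, since endogenous Hnf and Foxa factors can sustain a hepatic programme, and established hepatocytes largely tolerate losing Gata4.

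So we expect no Gata4 band in most, possibly all, of the six clones, little or none in untransfected fibroblasts, and a clear band near 50 kDa in the positive control. A positive clone would suggest integration. Before calling negative clones integration-free, we need genomic PCR for all three plasmids, because the blot misses silent copies.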